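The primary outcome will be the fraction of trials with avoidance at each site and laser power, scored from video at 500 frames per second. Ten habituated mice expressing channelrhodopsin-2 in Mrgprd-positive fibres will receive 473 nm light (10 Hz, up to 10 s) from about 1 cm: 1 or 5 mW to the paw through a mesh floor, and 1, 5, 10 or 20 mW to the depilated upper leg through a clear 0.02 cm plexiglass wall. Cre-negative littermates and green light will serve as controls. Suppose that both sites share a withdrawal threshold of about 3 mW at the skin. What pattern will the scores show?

The plexiglass is the first thing I would consider, because only the leg beam crosses it. Clear acrylic absorbs almost nothing at 473 nm over 0.2 mm, and its two surfaces reflect about 4% each. Your leg settings therefore deliver roughly 0.9, 4.6, 9 and 18 mW. To push the 5 mW setting below threshold, the wall would have to remove 40%, about five times the expected loss. That would take heavy fouling, scratching or a very oblique beam. Likewise, a mesh strand could shadow the paw, but aiming through an opening avoids that.

Depilation also does more than remove hair, since it can irritate skin and sensitise its afferents. However, the threshold would have to fall about threefold for 1 mW to become effective, and your assumed 3 mW already describes the skin as tested. Leaving a day or two after depilation is sufficient precaution in most cases.

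The light itself is visible and can warm the skin, particularly at 20 mW on a pigmented patch. With pulsed delivery from 1 cm, warming should be modest unless the beam is tightly focused, and Cre-negative littermates would reveal either thermal or visual avoidance. It is unlikely to affect the comparison at 1 and 5 mW.

You should see the same step at both sites. Avoidance will be near background at 1 mW and present on most trials at 5 mW, for both paw and leg, with the leg staying high or approaching its ceiling at 10 and 20 mW. Cre-negative mice should stay near background, as should green-light trials, provided the wavelength is long enough to excite channelrhodopsin only weakly. The wall might trim the leg's 5 mW score slightly, but it will not make the leg appear to need 10 or 20 mW. These settings will place both thresholds between 1 and 5 mW without resolving them further.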